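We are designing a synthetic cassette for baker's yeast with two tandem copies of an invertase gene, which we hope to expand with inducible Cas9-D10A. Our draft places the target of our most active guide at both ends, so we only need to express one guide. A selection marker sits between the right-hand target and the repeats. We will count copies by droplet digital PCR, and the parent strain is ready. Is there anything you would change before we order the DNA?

The copies you will count are made when replication forks break at a nick and restart out of register. That makes strong nicks at both ends look attractive, but they can deliver less than the sum of their effects, and a cassette with identical strong targets may not expand at all. Simultaneous breaks might obstruct repair, although this is unproven.

The essential change is to make the two ends unequal.

1. Rank candidates by single-nick expansion or with a plasmid reporter in which nick-induced recombination restores fluorescence. Guide-scoring software predicts expansion poorly.
2. Keep your strong target on the left. On the right, use a different target with about a third to half its solo rate, and express both guides. Build a version with a weak partner too, because a guide that barely works alone can multiply the strong one's effect.
3. Include a replication origin within the repeated unit to improve expansion.
4. In each finished cassette, test both single guides, the pair and a no-guide control. Strength depends on position, and your marker may weaken the right-hand guide by moving it away from the repeats. That guide could still be a useful partner.
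5. Induce at least three cultures per condition for about three days, and measure mean copy number before and after. Count generations by summing log2(final density / initial density) across passages. The rate is (final copies − initial copies) / generations.
6. Divide the pair's rate by the sum of its solo rates. A value above one suggests synergy. Test the interaction by two-way ANOVA, correcting for multiple comparisons.
7. Choose by absolute gain, since tiny solo rates inflate that ratio. If expansion stalls, weaken one side. Verify tandem structure with long reads, and pick final clones by invertase activity.

This advice rests on few guide pairs, and no optimal ratio is known, so let your own cassettes decide.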